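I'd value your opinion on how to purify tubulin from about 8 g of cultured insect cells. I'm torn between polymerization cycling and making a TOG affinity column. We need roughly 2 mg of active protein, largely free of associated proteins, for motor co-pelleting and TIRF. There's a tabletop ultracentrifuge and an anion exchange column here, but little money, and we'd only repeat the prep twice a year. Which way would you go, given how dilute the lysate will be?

I'd make the TOG column. Your lysate will probably be too dilute to cycle efficiently, whereas TOG captures dilute tubulin nearly free of associated proteins.

1. Couple 50 to 100 mg of bacterially expressed GST-TOG1/2 to about 5 mL of NHS resin, your main expense.
2. Lyse in BRB80 with 0.1 mM GTP, nuclease and protease inhibitors, ultracentrifuge, and load slowly.
3. Wash, including an MgATP step to remove chaperones, and elute with 0.5 M ammonium sulfate.
4. Desalt promptly, concentrate and snap freeze.

Getting 2 mg is plausible, though not assured. The resin keeps between preps in 50% glycerol at −20 °C. If it's unaffordable, enrich on your anion exchanger, concentrate to several mg/mL and cycle once with GTP and DMSO, accepting some losses.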